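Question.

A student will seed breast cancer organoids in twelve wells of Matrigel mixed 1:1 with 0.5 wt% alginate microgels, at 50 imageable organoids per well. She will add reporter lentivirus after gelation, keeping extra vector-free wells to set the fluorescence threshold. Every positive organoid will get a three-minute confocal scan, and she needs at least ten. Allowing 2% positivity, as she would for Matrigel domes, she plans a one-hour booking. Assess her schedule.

Model answer. Autofluorescence might seem likely to inflate the workload, but the vector-free wells already provide for that. The weak point is a rate carried over from a single material to a mixture containing it. What passes through a mixture depends on its own structure and chemistry, which its ingredients may predict poorly. Everything scheduled from the borrowed rate inherits the error.

She expects twelve positives among 600 organoids, or 36 minutes of scanning. The estimate seems cautious enough, because Matrigel surrounds the microgels and conventional alginate is finely meshed. In fact it is far too low, and she would leave most of her labeled material unscanned.

Adding these microgels at 1:1 largely removes Matrigel's barrier to lentiviral labeling, raising positivity from almost none to nearly 90%. This probably reflects easier vector access. Large pores and low protein binding are both possible explanations, and neither is established. At 80–90%, she would have 480–540 positives, requiring 24–27 hours.

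She should first pilot dose and exposure, with pure Matrigel, suspension-transduced and vector-free controls, and then schedule from the measured fraction. If it is near 0.8, one well supplies about 40 positives. She can therefore cut the wells to those needed for independent replication, and scan a random sample of ten to fifteen positives within her hour.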